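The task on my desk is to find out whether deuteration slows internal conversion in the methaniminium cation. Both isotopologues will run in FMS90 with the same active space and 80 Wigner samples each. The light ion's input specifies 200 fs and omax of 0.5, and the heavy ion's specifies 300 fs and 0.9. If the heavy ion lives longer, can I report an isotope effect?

The inputs differ in a cutoff that is used twice, once to demand similarity and once to forbid it. Changing such a cutoff trades one kind of rejection for another, so the apparently more permissive setting can let fewer useful candidates through.

For the heavy ion, 0.9 would tolerate redundant functions but refuse any child that wasn't a close copy of its parent. That could delay its decay, exactly as I expect the extra mass to do. I don't know the size of the bias in this molecule, but I could exaggerate an isotope effect or invent one.

I couldn't report it from those inputs. The overlap with the parent must be above omax when FMS90 spawns, and the back-propagated child's overlap with existing functions must be below it, so 0.9 is no better converged, and 0.1 can also impede transfer. I'll set both ions to 0.5, then repeat each at 0.4 and 0.6 with its own initial conditions unchanged. I'll claim a difference only if it survives across that range and exceeds the sampling uncertainty.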